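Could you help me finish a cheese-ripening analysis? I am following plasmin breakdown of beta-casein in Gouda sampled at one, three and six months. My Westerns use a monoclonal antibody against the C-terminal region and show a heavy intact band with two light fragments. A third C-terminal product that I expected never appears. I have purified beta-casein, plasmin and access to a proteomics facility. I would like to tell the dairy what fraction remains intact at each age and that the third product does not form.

Use your purified casein to find out whether the blot agrees with a protein stain before you make either claim. Your light bands could be scarce fragments, or plentiful ones that this antibody reports poorly. That can happen with the entire epitope present, and adjusting exposure or loading will not restore the proportions. The effect is not widely characterized, so casein needs its own test.

Start by incubating beta-casein with plasmin at doses ten times apart, looking for mixtures rich in each product. Then do the decisive experiment: split each mixture between a Coomassie gel and your usual Western. Look for C-terminal fragments that are obvious in blue but weak on the membrane. Include N-terminal and central antibodies if you can get them.

Have the facility map peptides from each band against intact casein, since caseins migrate misleadingly. If you need to confirm a cut site, test recombinant protein lacking about six residues around it.

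Next, run dilutions where both readouts are proportional to load. Divide each band's stain intensity by its sequence mass to estimate relative moles. Divide its blot intensity at that load by this estimate to get its response, r. Treat it as approximate, because composition affects dye uptake.

Add a dilution series of digest to cheese extract that you have already denatured. Check that the responses persist, and note where each fragment disappears. Unless a meaningful amount of the third product shows up here, its absence from your blots tells you nothing.

Finally, convert each cheese band's intensity I to 100 × (I/r)/Σ(I/r), after confirming that this reproduces the stained composition of a fresh digest. Responses that agree within error let you skip the correction. For a nearly invisible fragment, switch antibodies or request targeted mass spectrometry of gel slices.

Tell the dairy that the percentages describe only the forms you followed, since casein broken down to small peptides is left out.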